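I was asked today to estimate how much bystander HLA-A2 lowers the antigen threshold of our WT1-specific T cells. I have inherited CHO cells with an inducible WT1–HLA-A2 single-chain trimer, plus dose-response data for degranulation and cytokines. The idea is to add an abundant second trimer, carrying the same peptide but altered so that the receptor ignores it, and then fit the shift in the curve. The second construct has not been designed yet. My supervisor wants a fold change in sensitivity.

The fold change depends on that second trimer being silent. It will be abundant, so even slight recognition would raise the response, and I would credit the bystanders for direct stimulation.

My reflex would be K66A, since it disrupts many A2-restricted receptors. But those receptors see other peptides, and ours might still fire on a weakened ligand. K66A can also cost surface expression despite the covalently linked peptide, so both my baseline and my bystander density could be wrong. D227K/T228A is no use either, as it removes CD8 binding while leaving the TCR-facing surface intact.

I will lead with V152E, counted along the mature heavy chain, which can eliminate activation where other helix changes fall short.

First, I will put it and a few alternatives into the WT1 trimer, because only the cognate peptide lets me see recognition disappear. I will transiently transfect plain CHO cells, with wild type as the positive control.

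Second, I will coculture for around three hours and reject anything that leaves CD107a, IFN-γ or TNF above untransfected background.

Third, I will retest the survivor in stable clones matched to wild type at high HLA-A2 density. Any TCR-like antibody staining will need an irrelevant-peptide trimer to expose cross-reactivity.

Fourth, I will move the mutation into a nonstimulatory trimer and check that it enhances the response to a little coexpressed wild-type agonist, as evidence of CD8 function.

Then I can run the curves, tagging the agonist so that I can measure it separately. The fold change is the agonist density giving a fixed response without bystanders, divided by the density giving that response with them.

My report should note that V152E has prior support from just two specificities, that silence does not prove absent binding, and that a change beside the groove might alter the peptide's conformation.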